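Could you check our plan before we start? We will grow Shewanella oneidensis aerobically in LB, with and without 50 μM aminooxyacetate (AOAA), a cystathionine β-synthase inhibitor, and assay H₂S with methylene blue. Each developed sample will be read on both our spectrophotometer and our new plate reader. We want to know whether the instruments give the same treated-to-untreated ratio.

Comparing cultures with and without a drug can mislead if the drug reaches its target's relatives. A CDK4 inhibitor, for instance, can let proliferation proteins rebound at high doses, probably by hitting related kinases. In your organism, AOAA raises H₂S, most likely by stopping the cysteine synthase CysK from consuming it.

That only causes an error when the difference is credited to an enzyme. Your instruments will see the same blue liquid, so whatever set its colour cannot make them disagree.

Go ahead as planned. Blank each instrument, read the samples on both without delay, convert the absorbances using each instrument's own standard curve, and compare the ratios.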